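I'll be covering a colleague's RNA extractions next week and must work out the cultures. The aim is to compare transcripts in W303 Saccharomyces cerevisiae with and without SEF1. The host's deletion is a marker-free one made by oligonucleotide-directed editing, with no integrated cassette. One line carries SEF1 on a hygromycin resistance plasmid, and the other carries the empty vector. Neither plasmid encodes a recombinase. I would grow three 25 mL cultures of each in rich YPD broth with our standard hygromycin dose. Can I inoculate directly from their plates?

Seeing W303 and SEF1 together makes me think of the SAT1-flipper, the nourseothricin resistance cassette that excises itself using a MAL2-driven FLP recombinase. With that cassette sitting at SEF1, W303 grows badly in nourseothricin broth even though it grows on agar containing the drug. If those were my cells, I would maintain PCR-verified clones on YPD plates with 10 or 75 µg/mL nourseothricin and try out selective liquid before promising anyone a pellet.

But this deletion is marker-free, and neither the chromosomes nor the plasmids carry a flipper. The only selection is hygromycin, there to hold an ordinary plasmid. My strains share a background and a gene name with the troublesome case, while lacking both the construct and the antibiotic that define it. I have no reason to add a pilot culture or collect cells from agar.

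I'll inoculate three colonies per line into hygromycin YPD the evening before, dilute the starters to equal density in 25 mL, and harvest all six at mid-log phase for RNA.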